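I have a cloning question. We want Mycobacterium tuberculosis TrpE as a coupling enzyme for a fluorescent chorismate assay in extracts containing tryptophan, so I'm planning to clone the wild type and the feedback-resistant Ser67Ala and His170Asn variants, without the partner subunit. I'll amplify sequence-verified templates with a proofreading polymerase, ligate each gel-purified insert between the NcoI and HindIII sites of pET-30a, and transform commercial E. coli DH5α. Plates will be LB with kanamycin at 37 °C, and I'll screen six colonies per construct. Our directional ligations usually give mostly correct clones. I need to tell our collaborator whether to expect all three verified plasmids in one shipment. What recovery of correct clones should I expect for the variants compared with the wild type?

These three inserts differ by single codons and go into the same vector, so amplification, digestion and ligation should treat them almost identically. Any real difference in recovery would have to arise after transformation.

A colony on kanamycin shows that a cell received the resistance gene and could grow. Empty vector gives that result too, as does an insert with a disabling mutation. If the variants harmed their host, those colonies would make up more of the plate while correct clones went missing. There is a conceivable route, because feedback-resistant TrpE could drain chorismate despite the tryptophan in LB. Omitting the partner subunit doesn't entirely prevent that, since TrpE can use ammonia directly.

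However, that route needs a meaningful amount of enzyme. In pET-30a the gene sits behind a T7 promoter with a lac operator, and DH5α has no T7 polymerase. Stray transcription by the host should produce very little protein. Free ammonia is limited near neutral pH, and LB supplies aromatic amino acids, easing demand on chorismate. I therefore see little basis for selection against either variant during cloning. Induction in an expression strain is a separate matter that won't delay these plasmids.

Vector background should affect all three equally, and the lab's usual results suggest it is low. Proofreading makes errors uncommon over roughly one and a half kilobases. Even if only half the colonies were correct, six picks each would recover all three constructs about ninety-five times in a hundred. A band of the right size cannot distinguish the alleles, though, so a swapped tube would pass that screen.

I expect mostly correct clones for both variants, at about the same rate as the wild type, and would tell the collaborator to expect one shipment. I would confirm that none of the three sequences has an internal NcoI or HindIII site, and sequence each chosen insert through both junctions. I am quite confident in that forecast.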